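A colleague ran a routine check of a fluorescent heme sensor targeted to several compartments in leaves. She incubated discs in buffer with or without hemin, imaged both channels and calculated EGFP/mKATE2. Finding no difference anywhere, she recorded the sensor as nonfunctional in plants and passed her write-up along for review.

Adding hemin is the natural first choice, but without surfactant it can leave even cytosolic sensors unchanged, probably through poor uptake. Her verdict is premature. She should treat separate discs for 24 hours with 0.5 to 2 mM 5-aminolevulinic acid in darkness to boost heme synthesis, or 125 to 500 µM gabaculine to inhibit it. Against mocks, ratios should fall and rise, respectively, in cytosol, plastids and mitochondria. Nuclei barely respond. Because findings elsewhere are mixed, she should retest hemin in parallel.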